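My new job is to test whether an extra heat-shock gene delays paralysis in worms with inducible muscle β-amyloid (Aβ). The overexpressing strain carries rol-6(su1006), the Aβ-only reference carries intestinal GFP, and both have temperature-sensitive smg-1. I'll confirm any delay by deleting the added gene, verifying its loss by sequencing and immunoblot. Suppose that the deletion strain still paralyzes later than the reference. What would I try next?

Incomplete removal would be everyone's first guess, but the sequencing and blot will cover that. What strikes me is that undoing the intended change won't make my strains alike, because their markers will still differ. A reversal only returns to baseline if nothing else that matters separates the groups.

My deletion strain will still roll. I'd have expected that to hasten paralysis, yet Rollers paralyze later than GFP strains with the same Aβ construct, for reasons nobody has pinned down. I could spend months hunting a second protective mutation, and I'd overstate the original benefit too.

So I'd get an Aβ-only reference with rol-6(su1006) and the same smg-1 background. Better still, I'll order it now. I'll shift all three Roller strains from 16°C to 25°C as third-stage larvae and score every two hours, with over 100 worms each across three populations, in at least three runs. I'll credit the gene only with a delay that appears against that Roller reference and disappears on deletion.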